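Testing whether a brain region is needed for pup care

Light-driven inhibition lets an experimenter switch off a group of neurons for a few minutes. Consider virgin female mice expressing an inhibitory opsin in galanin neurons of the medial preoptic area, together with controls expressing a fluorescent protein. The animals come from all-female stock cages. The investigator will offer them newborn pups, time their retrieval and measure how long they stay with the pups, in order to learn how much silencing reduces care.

A reversible manipulation invites a baseline-first design, but the animal's learning does not reverse when the light goes off. With perifornical urocortin-3 activation, one unstimulated encounter can leave a virgin parental despite later stimulation. Baselines, familiarisation and screening can therefore hide a real effect, and counterbalancing exposes half the animals to the same risk. The evidence is slight and comes from that one circuit, so pilot both starting orders for preoptic silencing if numbers permit.

By default, keep the females away from pups, including during tether habituation. Test with the light ON, OFF and ON at fixed intervals, such as daily, and treat controls identically. Offer two pups aged one to four days opposite the nest for five minutes from first snout contact, stopping at once for a bite. Retain non-retrievers with censored latencies.

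Analyse the group-by-session interaction. Look for improving controls and a deficit mainly in the second ON session, even if the first shows nothing. Compare groups during OFF to detect lingering suppression. This sequence cannot distinguish acute from cumulative effects.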